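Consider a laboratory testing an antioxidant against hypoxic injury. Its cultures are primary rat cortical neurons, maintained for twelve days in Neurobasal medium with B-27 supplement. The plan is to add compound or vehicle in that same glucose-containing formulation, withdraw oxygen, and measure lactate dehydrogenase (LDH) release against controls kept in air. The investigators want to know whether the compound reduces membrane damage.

Run the experiment as planned, in the neurons' usual medium. The absence of serum becomes a concern when proliferating neuroblastoma cells are taken out of it for hypoxia with glucose present. Injury can then largely disappear, probably because slower protein synthesis spares ATP, so those assays should retain full serum. That finding comes from one line, and some non-neuronal tumour lines respond in the opposite way, so users of cell lines should pilot both media.

These cultures, however, are primary neurons already maintained in a supplemented serum-free formulation. They undergo no serum withdrawal, and hypoxia can injure them in that medium. There is no reason to add serum.

Deoxygenate the medium, apply it with antioxidant or vehicle, and use a time course to find an exposure that produces partial damage. Express LDH release as 100 × (sample − blank)/(maximum − blank), taking the blank from cell-free medium and the maximum from Triton-lysed wells of each condition. Reproducibly lower release than in hypoxic vehicle wells indicates protection.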